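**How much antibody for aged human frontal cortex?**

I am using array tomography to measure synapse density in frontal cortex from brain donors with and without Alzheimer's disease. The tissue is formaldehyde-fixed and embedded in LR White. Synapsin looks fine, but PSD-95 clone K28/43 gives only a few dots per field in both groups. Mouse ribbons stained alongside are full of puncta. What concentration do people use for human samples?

The usual response is to add more antibody, but that assumes the signal is merely weaker. In embedded autopsy cortex, K28/43 gives almost no specific labeling, so your dots are probably background.

Its sister clones still find PSD-95 there. Try a dilution series of K28/77, plus K28/74 and K28/37, on several of your own donors. Choose one giving puncta beside synapsin through successive sections, and use it for everyone. This advice rests on sparse, qualitative evidence, so make sure a second clone reproduces any apparent loss in the Alzheimer's group.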